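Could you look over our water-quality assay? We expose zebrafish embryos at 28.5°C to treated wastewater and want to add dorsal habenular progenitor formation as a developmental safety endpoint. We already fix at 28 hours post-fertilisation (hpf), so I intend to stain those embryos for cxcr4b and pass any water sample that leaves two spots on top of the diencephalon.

Move this endpoint to about 36 hpf. Your two spots are mainly pineal projection neurons and can survive complete habenular loss, so harmful samples could pass. At 28 hpf, the habenulae contribute at most a few left-sided cells.

Using a nuclear counterstain and dorsal confocal sections, exclude the pineal and score each neighbouring habenula. Verify with brn3a at 48 hpf, ignoring the tectum. Evidence for the exact timing is limited, so first check that essentially all clean-water controls are positive, and allow for any developmental delay in exposed embryos.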